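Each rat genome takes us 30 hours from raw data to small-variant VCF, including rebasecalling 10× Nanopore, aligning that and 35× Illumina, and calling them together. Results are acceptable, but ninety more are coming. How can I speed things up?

I'd try dropping Nanopore from the small-variant workflow. Rebasecalling is probably your most expensive step, and with 35× Illumina, another 10× of long reads usually adds little. It can even increase errors, especially for indels, because shallow, noisy reads such as R9.4.1 blur clean Illumina evidence. That may not hold for your chemistry and caller.

Test this on two or three finished rats. Call from Illumina alone, using BWA-MEM2 and DeepVariant, and compare with your existing VCFs using rtg vcfeval, particularly in the regions you care about. That measures agreement rather than accuracy, so inspect some discordant calls too. Homopolymer indels that disappear may have been errors, whereas calls lost in duplicated regions may be real. If the real losses don't matter, expect very roughly 5 to 10 hours per rat on 32 to 64 cores, or an hour or two with Parabricks on a suitable multi-GPU server.

If you do need the long reads, get the time per step from your logs and tackle the largest first:

- For basecalling, reuse the original calls if they came from a recent high-accuracy or super-accuracy model that your caller supports. Otherwise, use Dorado hac on a GPU, which is several times faster than sup. For new rats, basecall during sequencing with the final model.

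- For alignment, run BWA-MEM2 and minimap2 concurrently, with 16 to 32 threads each, and pipe straight into samtools sort on local SSD storage. Low CPU use often means that storage is the bottleneck.

- For variant calling, split by chromosome or smaller intervals, and skip unplaced scaffolds if you never analyse them. Keep them in the alignment reference so that their reads don't mismap.

Whichever route you take, running rats concurrently may save the most calendar time. Ninety at 30 hours each is about 113 days in series, but about 11 days with ten running at once, so a cluster or rented nodes could be enough without changing the method. Request GPUs only for the steps that use them.

Settle the workflow before starting, save gVCFs for joint genotyping with GLnexus, and rerun the earlier rats if anything changes, to avoid batch effects. Keep the Nanopore data for structural variants, which can run separately.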